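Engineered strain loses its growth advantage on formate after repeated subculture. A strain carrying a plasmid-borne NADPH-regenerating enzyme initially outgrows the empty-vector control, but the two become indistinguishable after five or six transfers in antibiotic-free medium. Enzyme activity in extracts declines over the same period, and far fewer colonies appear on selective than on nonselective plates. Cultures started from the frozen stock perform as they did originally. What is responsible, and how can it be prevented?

The cause is almost certainly plasmid loss. Without antibiotic, cells that miss out on the plasmid at division escape its burden and take over, which explains the falling activity and low selective counts. The frozen stock predates that loss.

To confirm, patch about 100 colonies from nonselective onto selective plates and check a few sensitive ones for the plasmid by PCR.

For now, keep antibiotic in every culture, including the control, and start each experiment from frozen stock with only one or two precultures. A weaker promoter can also reduce the burden.

For antibiotic-free growth, integrate the gene at a neutral chromosomal site, rechecking activity because copy number will drop. If you need multiple copies, add a partitioning locus or make the plasmid complement an essential gene deletion. Verify stability over ten transfers.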